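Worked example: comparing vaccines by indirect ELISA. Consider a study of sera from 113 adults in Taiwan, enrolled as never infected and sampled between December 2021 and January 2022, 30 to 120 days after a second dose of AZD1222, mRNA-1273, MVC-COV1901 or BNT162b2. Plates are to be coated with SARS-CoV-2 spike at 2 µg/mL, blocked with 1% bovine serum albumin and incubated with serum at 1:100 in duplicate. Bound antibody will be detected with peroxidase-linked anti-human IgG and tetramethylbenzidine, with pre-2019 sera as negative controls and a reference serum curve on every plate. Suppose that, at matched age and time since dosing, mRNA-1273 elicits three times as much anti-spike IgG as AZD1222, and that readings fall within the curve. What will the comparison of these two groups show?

An indirect spike ELISA is designed for human serum and relies on three properties: the antibodies recognise the coated antigen, the conjugate detects them evenly, and little else in the sample sticks to the well. The question is whether sera from both vaccine groups meet these conditions.

Antigen recognition could differ because mRNA-1273 encodes prefusion-stabilised spike whereas AZD1222 encodes the unstabilised protein. However, both present ancestral spike with largely shared epitopes, and both elicit IgG dominated by IgG1 at this stage, which an ordinary anti-IgG conjugate detects well. Erasing the difference would require AZD1222 antibodies to be detected three times as efficiently, far beyond the modest bias plausible here.

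Background deserves thought because some people have antibodies to bovine albumin, and an adenoviral vaccine can elicit antibodies to components other than spike. The plate carries no adenovirus, though, and albumin reactivity should be small beside a two-dose spike response and similar between groups. Unrecognised infection could also inflate readings, but Taiwan had experienced very little community transmission by January 2022, so too few participants should be affected to move the comparison much.

These sera therefore suit the method, and the readings are stated to lie within the curve. The comparison should show roughly threefold more anti-spike IgG in the mRNA-1273 group at matched age and time since dosing. That ratio applies to concentrations interpolated from the reference curve, since raw absorbances may differ by less than threefold.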